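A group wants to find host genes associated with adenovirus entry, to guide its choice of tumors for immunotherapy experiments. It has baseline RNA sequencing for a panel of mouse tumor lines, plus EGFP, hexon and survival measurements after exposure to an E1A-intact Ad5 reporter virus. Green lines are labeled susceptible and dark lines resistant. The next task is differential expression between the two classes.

Relabel the lines by new E1A expression before comparing genes. Fluorescence requires entry followed by sufficient reporter expression, so

P(green) = P(entry) × P(green given entry).

Early stalling can push the second factor toward zero, and likewise prevent hexon production and killing. Darkness therefore cannot determine the first factor. E1A precedes the stall, and dark cells expressing it may still raise MHC I and CD80 and respond in vivo.

Evidence is limited, so blot every line at 24 and 48 hours against immediately washed samples. Assign negatives only when 1,000 PFU per cell yields no E1A while a permissive human control works.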